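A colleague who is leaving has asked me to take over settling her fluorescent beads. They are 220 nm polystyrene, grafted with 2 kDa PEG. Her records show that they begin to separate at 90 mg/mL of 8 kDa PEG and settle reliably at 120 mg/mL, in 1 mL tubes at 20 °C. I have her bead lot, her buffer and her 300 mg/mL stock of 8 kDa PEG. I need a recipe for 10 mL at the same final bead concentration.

Short PEG on grafted beads would worry me if I were predicting its dose from a 100 kDa threshold, because the requirement can rise 40–50-fold, far beyond simple scaling. Her numbers, however, were measured with the very polymer and beads I'll be using. No chain-length correction applies, and ordinary dilution arithmetic is enough. The stock volume is 120 × 10 / 300, or 4 mL. I'll add that to 6 mL of beads in buffer, keeping her final bead concentration, hold the tube near 20 °C and collect the sediment.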